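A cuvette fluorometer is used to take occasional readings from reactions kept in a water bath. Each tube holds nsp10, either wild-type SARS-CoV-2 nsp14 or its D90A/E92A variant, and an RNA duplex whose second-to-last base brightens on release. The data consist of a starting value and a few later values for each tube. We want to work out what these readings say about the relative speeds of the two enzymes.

Every reporter is either incorporated or free. If a fraction x is free, then F = (1 − x)F_RNA + xF_free. Equimolar standards therefore give x = (F − F_RNA)/(F_free − F_RNA).

Approximate release as first order. If wild type reaches 95% at time T, its rate constant is about 3/T, and a mutant with relative rate r follows x = 1 − exp(−3rt/T). For a hypothetical r of 0.05, conversion is about half at 5T. A late reading thus makes a twentyfold defect look twofold.

An early reading can fail in the opposite direction. A penultimate reporter requires two excisions, creating a lag that should lengthen as catalysis slows. We therefore need frequent readings extending well beyond T.

Lastly, the observed rate sums cleavage by the complex and cleavage by anything else in either stock. One mixture cannot separate these terms, so each stock must also be measured alone. The procedure follows from this.

1. Purify the subunits separately. Prepare nsp10 alone, each nsp14 alone, and each mixture at matched concentrations, with enzyme-free substrate defining zero.
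2. Use about 10 µM duplex, 0.01–0.1 µM nsp14, tenfold excess nsp10, and 2 mM magnesium at 30°C. For 2-aminopurine, excite at 310 nm and read at 380 nm.
3. Convert the readings to x, and compare lags and subsequent linear slopes per unit enzyme.
4. Interpret activity that requires mixing as support for intrinsic catalysis, although wild-type carryover would behave likewise. Suspect contamination if one component is comparably active alone.
5. Check those stocks by FRET or gel, and state whether activity was detected, under what conditions, and with what detection limit.

Nothing here fixes r at zero or any other value. Sparse evidence suggests that D90A/E92A can work slowly with nsp10, but other labs find it inactive by FRET or gel. The cause is unknown, so let a pilot establish whether your sample rises at all.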